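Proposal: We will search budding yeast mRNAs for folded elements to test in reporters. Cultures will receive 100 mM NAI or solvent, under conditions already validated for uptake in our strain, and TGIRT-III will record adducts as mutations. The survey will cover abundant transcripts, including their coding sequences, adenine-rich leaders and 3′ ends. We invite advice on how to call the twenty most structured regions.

Review: Entry through the cell wall would ordinarily be my first question, but uptake is validated. What remains is a search for the lowest signals among sequences of varying content. Such searches collect whatever the instrument detects badly along with the true hits, because both lie at the bottom of the distribution. Here, unfolded leaders could take up your reporter slots merely through their adenine content.

In Arabidopsis, NAI with TGIRT-III can produce a smaller mutation increase at adenine than at any other base, reversing the usual SHAPE expectation. For yeast this is only a suspicion, but quiet adenines should not be enough to nominate an element.

Test it on accessible, unpaired positions in yeast rRNA, comparing unnormalized, background-subtracted rates by base wherever both libraries reach 1,000 reads. An assay deficit should show up as weak adenines even there. Then score 50-nucleotide windows. Since averaging leaves composition bias intact, score them again without adenines, and choose your twenty from windows that stay low both times.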